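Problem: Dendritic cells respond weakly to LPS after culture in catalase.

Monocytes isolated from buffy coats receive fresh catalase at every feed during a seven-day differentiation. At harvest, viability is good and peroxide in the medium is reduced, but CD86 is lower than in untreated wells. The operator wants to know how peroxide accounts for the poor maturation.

Cells may adapt by producing more oxidants, so medium readings alone can mislead. Measure supernatant H₂O₂ and cellular CellROX together, comparing background-subtracted medians within donors. Brighter cells are compatible with working catalase.

Next, culture both arms with vehicle, MitoQ (start at 20 nM) or DPI (10 µM), titrated to lower fluorescence while preserving viability. Restored CD86 implicates increased intracellular oxidants, whereas mimicry or further suppression suggests oxidant loss. Evidence is limited, so confirm the direction in your cultures. These tests identify neither the oxidant nor its source.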